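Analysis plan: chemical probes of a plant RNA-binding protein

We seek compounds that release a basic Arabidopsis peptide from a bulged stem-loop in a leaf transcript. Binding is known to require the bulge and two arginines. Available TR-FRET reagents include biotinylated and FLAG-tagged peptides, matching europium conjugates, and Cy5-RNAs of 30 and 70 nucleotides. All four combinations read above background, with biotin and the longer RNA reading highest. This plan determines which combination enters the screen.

**Primary criterion.** Formats will be selected by signal loss when binding is disrupted. Selecting by brightness could favor nonspecific association that conceals inhibitors. Streptavidin and longer RNA can cause this with Tat-TAR, but their behavior with our pair is unknown, so all four formats remain eligible.

**Calculation.** We will define R as emission at 665 nm divided by emission at 615 nm. Fractional loss will be (R untreated − R test)/(R untreated − R without peptide).

**Acceptance.** Labeled bulge-deleted RNA and tagged arginine-substituted peptide must each remove most of the signal, allowing some residue with mutant RNA. Unlabeled wild-type partners must compete when titrated in, while unlabeled mutants must have little effect. If no format qualifies, we will change the tag or RNA length.

**Optimization.** Qualifying formats will undergo partner cross-titration, followed by separate titration of the europium conjugate. Untreated and competitor wells must give Z′ = 1 − 3(SD₁ + SD₂)/|mean₁ − mean₂| above 0.5.

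**Confirmation.** Hits will be verified by gel shift before testing in seedlings.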